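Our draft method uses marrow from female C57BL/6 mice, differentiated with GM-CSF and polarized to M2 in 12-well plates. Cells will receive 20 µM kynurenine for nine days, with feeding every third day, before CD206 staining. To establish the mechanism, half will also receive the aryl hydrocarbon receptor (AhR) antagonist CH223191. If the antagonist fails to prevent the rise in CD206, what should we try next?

Comments. This method picks its receptor from the identity of the additive, yet gives living cells over a week to work on that additive. When cells can metabolize a compound, a late response may belong to something they have made from it. Blocking the starting compound's receptor can then leave the response intact.

Your macrophages carry the enzymes that take kynurenine to quinolinate. A disappointing antagonist could easily be read as incomplete inhibition, sending you through higher doses and AhR knockouts while the relevant molecule goes untested.

Quinolinate made in the culture is the likely cause of this slow CD206 increase, so interrupt its production before trying another receptor drug.

1. Set up vehicle, kynurenine and quinolinate, with both metabolites at 20 µM. Run each with and without the kynurenine 3-monooxygenase inhibitor UPF648.
2. Stain on days six and ten. Quinolinate should act earlier.
3. Measure quinolinate in cells and medium by mass spectrometry to verify the block.
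4. If the block silences kynurenine but spares quinolinate, test the proposed NMDA receptor/Foxo1/PPARγ route with antagonists and knockdown.
5. If kynurenine still works despite a verified block, return to direct signaling or another metabolic branch.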